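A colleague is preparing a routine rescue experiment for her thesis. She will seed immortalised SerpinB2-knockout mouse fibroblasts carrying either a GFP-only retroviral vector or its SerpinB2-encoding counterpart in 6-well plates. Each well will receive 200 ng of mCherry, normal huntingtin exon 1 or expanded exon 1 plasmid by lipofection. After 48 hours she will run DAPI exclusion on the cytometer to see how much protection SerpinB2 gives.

The natural first move is to set each line's mCherry wells to 100%. Here that would discard protection she is trying to measure. The mCherry plasmid is itself toxic to knockouts carrying the GFP-only vector, and cells with SerpinB2 restored tolerate it. Calling both results 100% makes a damaged culture look equal to a healthy one and hides that same damage in the huntingtin wells. Switching the denominator to normal huntingtin will not help, because it kills knockout cells roughly as well as the expanded version.

The plan needs one more condition for each line, in which cells get lipofection reagent and no plasmid. She should harvest the medium along with the monolayer, confirm comparable and adequate transfection, and find the DAPI-negative fraction of all cells. Each of the three plasmid values is then divided by that line's no-plasmid value.

This reference is less closely matched, as it lacks DNA and cannot be gated on mCherry, but it leaves the rescue visible. I recommend proceeding with the added wells and plotting mCherry as a result in its own right.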